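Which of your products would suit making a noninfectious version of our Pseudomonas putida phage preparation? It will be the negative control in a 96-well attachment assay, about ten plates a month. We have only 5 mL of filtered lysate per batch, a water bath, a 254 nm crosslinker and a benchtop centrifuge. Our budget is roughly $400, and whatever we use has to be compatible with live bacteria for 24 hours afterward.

I'd use your 254 nm crosslinker, so you probably don't need to buy an inactivation product. UV damages the phage genome, largely preserves the particles and leaves no added chemical to harm your bacteria. Spend the budget on dishes, plaque assay supplies and, if needed, 100 kDa centrifugal filters that fit your rotor.

Start with a 1 mL pilot in an uncovered 35 mm dish on a cold block. Take 50 µL samples at cumulative doses of 0, 0.05, 0.1, 0.3 and 1 J/cm², swirling between exposures, and titer them. The required dose depends on the phage and medium. Broth absorbs strongly at 254 nm, so if killing is slow, exchange the lysate into SM buffer using the filters. Do this before splitting it into live and control portions so that they match.

Choose the lowest dose that leaves no plaques, add a modest margin, and keep the liquid depth the same thereafter. Check each batch by plating both neat and diluted samples, then by incubating an aliquot with host for 24 hours and plating the supernatant. Even a few survivors could multiply during your assay.

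Use wells given an equal volume of plain medium (or SM buffer, if you exchanged into it) as your baseline, and analyze the inactivated stock as a separate treatment. UV-inactivated phage can still bind and sometimes kill cells at high doses, and its depolymerases may stay active. Compare growth and attachment with the baseline wells before relying on it. If they differ, try the phage-free filter flow-through, also checked for plaques, although this controls only for soluble components.

Heating at 80°C for 30 minutes is another starting point, but it can create aggregates that alter attachment or staining. Heated stock can also increase biofilm, so dividing by it can hide stimulation by live phage or exaggerate a reduction. This varies between systems, so run the same checks with your strain.

At 10 µL per well and six control wells per plate, you'll need only 0.6 mL a month. Store aliquots at 4°C in the dark.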